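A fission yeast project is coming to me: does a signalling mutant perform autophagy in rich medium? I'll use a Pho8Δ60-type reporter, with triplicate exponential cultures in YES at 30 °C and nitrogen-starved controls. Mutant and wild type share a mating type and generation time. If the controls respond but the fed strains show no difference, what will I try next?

The weak link is judging production by what cells contain at harvest. Something made briskly can stay scarce if it is carried off just as briskly. I remember that a metabolite able to mimic a drug can even decline in treated cells, possibly because they export it.

My activated reporter needn't leave, as growth could dilute it. That probably accounts for budding yeast mutants looking normal in YPD despite real constitutive autophagy, matched growth and sound starvation controls. For fission yeast it's only a suspicion, but I might wrongly abandon the mutant.

I'll therefore retest under arrest before calling it negative. In budding yeast, 200 mM hydroxyurea for four to eight hours allows accumulation with TORC1 still on. Fission yeast arrests at much lower doses, so I'll pilot dose and timing and check TORC1 activity. Its arrested cells also keep elongating, so some dilution will persist. Then I'll follow both strains over time, taking a mutant rise above a steady wild type as evidence of induction.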